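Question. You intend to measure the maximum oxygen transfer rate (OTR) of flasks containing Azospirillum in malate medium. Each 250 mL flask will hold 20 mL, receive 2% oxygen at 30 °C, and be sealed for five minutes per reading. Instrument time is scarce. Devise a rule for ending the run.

Model answer. A stopping rule must recognise a limit, and here the source being consumed is scanty. If use appreciably dilutes a source, the gradient driving supply fades as demand mounts, and slowing may begin long before the maximum.

The source here is headspace oxygen. Its depletion is a likely contributor to the slow levelling of methanotroph cultures under lean gas, so similar behaviour should be suspected. Stopping at the first bend would then understate the maximum.

Allow for OTR to round into its plateau over hours. Beforehand, estimate the ceiling as kLa × C*, the transfer coefficient times the saturation concentration at 2% oxygen. Follow the first run well beyond the bend to learn its shape, and stop only after OTR has shown no upward trend for several hours, even if it sits somewhat below the estimate. Include a 10 mL flask, which should plateau higher if transfer sets the limit.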